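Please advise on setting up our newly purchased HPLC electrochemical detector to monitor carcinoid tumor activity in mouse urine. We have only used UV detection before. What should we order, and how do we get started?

Start with both urinary serotonin and 5-HIAA, normalized to creatinine. Order a glassy carbon cell and reference electrode if not supplied, a polishing kit, pulse damper, and dedicated C18 column (150 × 4.6 mm) with guards. You also need 5-HIAA, serotonin, an internal standard such as 5-hydroxyindole-2-carboxylic acid, urine controls and a creatinine kit.

1. Prepare 50 mM phosphate, pH 3, with 0.1 mM EDTA and 10% methanol. Filter, degas and run isocratically at 0.8 to 1 mL/min.
2. Flush the system before connecting the cell, then equilibrate overnight. Never leave the cell powered without flow.
3. Start near +0.65 V versus Ag/AgCl, then find the lowest potential giving a plateau response. Palladium references need lower settings.
4. Collect 24-hour urine in metabolic cages, chilled and dark, acidify to about pH 3 with acetic acid, and store at -80 °C.
5. Spin, dilute about 1:50 and inject 10 µL against standards of 10 to 1,000 ng/mL. Serotonin may be at trace levels, so set its dilution using sham urine. Check spike recovery, adding solid-phase cleanup if peaks overlap.

Unlike UV, the response drifts as the electrode fouls, so run a standard every ten injections. Persistent interference is a reason to use LC-MS/MS.

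In mice with secreting liver tumors, urinary 5-HIAA can stay near control levels while log(serotonin/creatinine) rises. This varies between models, so pilot both in a few tumor and sham mice before choosing. Whole-blood serotonin is a useful companion on the same detector, though peripheral levels can also stay flat.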